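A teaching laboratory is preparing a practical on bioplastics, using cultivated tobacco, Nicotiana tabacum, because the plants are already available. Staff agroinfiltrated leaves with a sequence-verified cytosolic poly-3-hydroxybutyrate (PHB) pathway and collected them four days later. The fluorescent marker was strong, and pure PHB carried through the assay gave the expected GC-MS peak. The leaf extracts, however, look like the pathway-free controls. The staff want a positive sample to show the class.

Results like these can arise when working enzymes have had too little time to build up polymer. In Nicotiana benthamiana, marker expression is highest at three to five days, yet cytosolic PHB can still be below detection. The same lag is plausible in tobacco, so address timing before replacing the construct.

Start a new batch and draw around the infiltrated zones. On day 5, inject those zones again with the same mixture, made from fresh cultures. Give pathway-free controls both treatments. Leave the leaves attached until day 13, then log their condition and freeze about 100 mg of weighed tissue per sample. Concern about PHB toxicity is not by itself grounds for stopping sooner. Count a sample as positive for the class only when it exceeds the controls and the quantification limit. A negative immunoblot at that age does not rule out polymer.

These dates come from N. benthamiana and are not a proven optimum even there. Include that species alongside your tobacco, and try several harvest days before fixing the class timetable.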